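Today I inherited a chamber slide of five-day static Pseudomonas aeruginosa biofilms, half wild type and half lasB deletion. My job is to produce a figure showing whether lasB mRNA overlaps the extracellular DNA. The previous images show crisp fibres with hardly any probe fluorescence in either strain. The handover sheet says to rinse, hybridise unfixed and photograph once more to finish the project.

Repeating that won't settle anything. RNA tied up in intact DNA fibres is out of the probes' reach, so both strains would look dark anyway. I need to loosen the fibres without losing them. Each strain gets four wells, at 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I, for 30 minutes at 37°C before rinsing and probing. The upper two are my likeliest candidates. For the figure, I want the gentlest dose that lights up continuous wild-type fibres while the matching deletion well stays dark. The zero wells will document the original architecture.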